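A bacterial lacZ reporter with nothing cloned in front of it still makes a little enzyme. Insert a fragment and that background can fall, possibly because stray transcription is interrupted. A weak promoter in the fragment may only make up the difference, and you call it dead.

Now take splicing reporters. A published neutral insert can contain an overlooked motif that suppresses a splice site. Measured against it, true suppressors seem idle and harmless sequences seem to enhance splicing. In both fields, the yardstick contributes something of its own.

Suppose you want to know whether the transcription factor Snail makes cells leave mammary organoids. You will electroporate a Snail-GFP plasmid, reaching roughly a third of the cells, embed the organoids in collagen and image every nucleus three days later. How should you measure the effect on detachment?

Notice that treated and apparently untreated cells will live together, offering a tempting reference. But a reference that is itself raised drags every comparison downward. The dark cells would be your empty reporter, your neutral insert. If green neighbours loosen them enough, Snail will appear to hold cells in place. We can only suspect that here, though imaging of carcinoma spheroids given GFP-FAK shows mostly dark cells escaping.

So remember that negative cells can carry most of a phenotype and flip its apparent direction. Redesigning an insert won't help, because you need another culture. Electroporate separate organoids with GFP alone, matching size and efficiency. Take test minus control for the fraction detached, first among all cells, then green against green, then dark against dark.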